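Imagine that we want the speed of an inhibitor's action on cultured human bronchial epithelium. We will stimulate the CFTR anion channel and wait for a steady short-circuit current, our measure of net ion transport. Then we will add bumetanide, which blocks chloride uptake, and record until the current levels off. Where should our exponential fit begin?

You may remember that the bicarbonate transport inhibitor S0859 briefly lifts the current in these cultures before lowering it. That small rise occurs even with CFTR blocked, and fitting through it mixes opposing responses. But look at today's drug. Bumetanide produces no such transient in CFTR-blocked human bronchial cultures, so we have nothing of that kind to exclude. Begin as soon as the bath has mixed. Fit I(t) = I∞ + A·exp(−t/τ), with final current I∞ and amplitude A, and report τ as the apparent time constant, including drug access.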